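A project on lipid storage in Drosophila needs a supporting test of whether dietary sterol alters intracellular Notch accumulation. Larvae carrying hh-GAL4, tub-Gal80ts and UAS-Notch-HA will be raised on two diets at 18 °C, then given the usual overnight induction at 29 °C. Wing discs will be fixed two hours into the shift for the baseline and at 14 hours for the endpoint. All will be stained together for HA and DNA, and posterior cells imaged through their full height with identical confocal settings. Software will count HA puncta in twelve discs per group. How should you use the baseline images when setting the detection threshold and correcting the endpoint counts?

It depends on what your two-hour discs contain. Gal80ts repression lifts gradually, and Notch-HA must then be transcribed, translated and trafficked, so I would expect little signal that early. But these discs have already been at 29 °C, and may also carry some leaky expression from 18 °C. They could contain a few real puncta, and you cannot assume that they are blank.

Suppose you raised the threshold until the baselines scored zero. If they held real, dim puncta, you would also discard dim endosomes at 14 hours, and a diet that changed puncta brightness could appear to change their number. Separate thresholds for each diet would make that worse. The effect may be small if the baselines are nearly empty, but those images alone cannot tell faint Notch-HA from nonspecific staining.

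Correcting the counts has a similar weakness. The baselines are different discs, and any early Notch-HA will largely have moved on or been degraded twelve hours later, so it is not a fixed background to subtract. Dividing by a count near zero would magnify noise and could manufacture a diet effect. Staining differences are a lesser concern because you process everything together, and imaging the full cell height avoids confusing apical-basal redistribution with accumulation.

You already have a better negative in each disc. Since hh-GAL4 drives expression in the posterior compartment, anterior cells share the diet, age and staining but lack Notch-HA. Include an anterior field away from the boundary at the same settings, and use those fields to fix one threshold for all groups, blind to diet. Then compare the 14-hour posterior counts per cell or tissue volume, with discs as replicates, without subtracting or dividing by baseline. Report the baselines separately as a check on early expression. They will probably be almost empty, but using them for calibration or correction risks bias for little gain.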